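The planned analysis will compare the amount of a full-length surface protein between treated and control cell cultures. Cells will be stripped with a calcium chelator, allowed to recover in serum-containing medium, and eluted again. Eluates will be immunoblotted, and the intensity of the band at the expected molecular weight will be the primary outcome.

Such bands record whatever survives proteolysis during culture, and one shorter band can have two makers. Surface annexin A2 on HUV-EC-C cells is cut by a chymostatin-sensitive activity and by another, likely plasmin, so single inhibitors leave fragments. Following stripping, 30 µM chymostatin with 0.66 µM α2-antiplasmin (24 hours, 2% serum) largely preserves that surface protein, but increases release and one medium fragment. Whether our system behaves similarly needs testing. If eluates contain a form shorter than lysate protein, we will blot surface and medium under no, single and combined inhibition, then use the simplest treatment that clears surface fragments without confounding release.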